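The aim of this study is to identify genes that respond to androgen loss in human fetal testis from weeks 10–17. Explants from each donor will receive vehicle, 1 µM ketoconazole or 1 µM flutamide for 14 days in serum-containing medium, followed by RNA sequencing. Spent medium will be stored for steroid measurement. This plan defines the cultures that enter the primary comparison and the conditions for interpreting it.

Fetal testis explants produce enough testosterone without gonadotropin for inhibition to be measured, including in the second trimester. Routine hCG supplementation can obscure ketoconazole's action, so an unchanged transcriptome might merely mean that androgen never fell. The primary comparison will therefore use only cultures without added hCG or LH. Separate explants will receive 1 IU/mL hCG and serve solely as evidence of responsiveness.

Medium will be fully exchanged at 48-hour intervals and combined into one 14-day sample per explant. Testosterone and androstenedione will be quantified by LC-MS/MS. We will define suppression as 100 × (1 − ketoconazole value/matched donor's mean vehicle value) and apply paired tests within each age group.

Expression changes will be attributed to androgen loss only where suppression is confirmed and flutamide acts similarly. Null findings in older tissue will be treated cautiously, because suppression there is typically weaker.

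Because outcomes vary among laboratories and support for masking is limited, a preliminary run will cross vehicle and ketoconazole with the presence and absence of hCG.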